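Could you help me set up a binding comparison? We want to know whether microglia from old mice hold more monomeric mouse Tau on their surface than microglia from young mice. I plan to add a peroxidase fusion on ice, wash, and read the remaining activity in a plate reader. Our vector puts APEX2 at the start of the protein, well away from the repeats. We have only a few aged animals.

Build a C-terminal fusion before using any mice. N-terminal APEX2 can erase Tau's cell binding even with the repeats untouched, apparently by shielding another binding region, so both ages could read as background.

Mouse Tau may differ, so check both orientations against free APEX2 on a cell line. Use equal molarities bracketing 200 nM, serum-free, for 30 minutes at 4 °C. Wash cold, divide each signal by that preparation's specific activity, and subtract the free enzyme value. Compare ages using the fusion whose net signal grows with dose, most likely the C-terminal one.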